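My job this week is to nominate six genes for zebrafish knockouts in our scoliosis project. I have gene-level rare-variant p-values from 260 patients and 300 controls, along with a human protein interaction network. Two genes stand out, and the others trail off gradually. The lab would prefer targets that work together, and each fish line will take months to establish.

The six targets can come from HotNet2 subnetworks, but my input list will largely decide what appears there. Too little heat spreads to recover a gene I leave out. Using just the two standouts would discard the promising tail, and the software might refuse to run. Using the top hundred would let unrelated genes connect by chance, so more than half my candidates could be wasted fish lines. A bend in the local FDR curve is too erratic to settle the matter.

I will therefore adjust all p-values by Benjamini–Hochberg and count network genes with q < 0.5. If there are at least 20, they are my list. More likely there will be fewer, and I will take the best 20 network genes, significant or otherwise. Each gets −log p as heat, with zero elsewhere.

Then I will tabulate membership at all four δ edge thresholds and review the variants behind persistent genes before nominating any. A significant module can still contain bystanders. If either standout is isolated, it gets separate consideration, since HotNet2 will miss it.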